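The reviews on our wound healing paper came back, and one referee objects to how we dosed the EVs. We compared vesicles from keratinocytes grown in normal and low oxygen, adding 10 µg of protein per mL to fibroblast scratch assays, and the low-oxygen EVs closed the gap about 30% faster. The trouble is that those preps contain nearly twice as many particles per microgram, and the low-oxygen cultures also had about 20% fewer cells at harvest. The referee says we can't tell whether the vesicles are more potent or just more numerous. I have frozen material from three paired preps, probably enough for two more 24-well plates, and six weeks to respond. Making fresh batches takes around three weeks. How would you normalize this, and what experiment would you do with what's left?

I'd normalize to particle number and use the frozen material for a dose response. The referee has a point, since your low-oxygen wells received nearly twice as many particles. The lower cell count affects yield per cell, which you should report separately.

1. Start fresh paired cultures now, as six weeks allows one comfortable round of backup material.
2. Recount all six preps in one session and remeasure protein, avoiding extra thaws.
3. For each pair, define 1× as the particle concentration in 10 µg/mL of normal-oxygen EVs, and test both types at 0.5×, 1× and 2×. Normal oxygen at 1× against low oxygen at 2× approximately repeats your original comparison.
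4. Put all 18 combinations on each plate, with three vehicle wells, one positive control and two wells of processed unconditioned medium. Duplicate this on the second plate with positions shuffled. At 0.5 mL per well, you need about 35 µg of each normal-oxygen prep and 18 µg of each low-oxygen prep. If short, drop the lowest dose.
5. Keep the original assay conditions, image fixed positions every few hours, and measure closure blind before any gaps shut.
6. Average the duplicates and analyze oxygen and dose with prep pair as a block. Your n is three, so show each pair and confidence intervals.

If the curves rise with dose and overlap, particle number probably explains the result. If the low-oxygen curve shifts left, those preps are more active per particle. Flat curves above vehicle suggest saturation, so go lower with the fresh batches. Use those batches also if the original difference has disappeared in storage, and to add an EV-depleted control.

In the response, report particles per microgram and per million viable cells at harvest. Equal total yields from 20% fewer cells would mean 25% more per cell. Mention that more particles per microgram could also reflect less contaminating protein. Either outcome is publishable with the claim worded to match.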